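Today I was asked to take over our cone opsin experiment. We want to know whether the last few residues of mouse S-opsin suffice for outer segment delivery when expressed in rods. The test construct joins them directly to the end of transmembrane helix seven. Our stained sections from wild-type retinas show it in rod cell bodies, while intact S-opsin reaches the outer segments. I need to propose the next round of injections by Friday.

The word "directly" bothers me. Did that join delete the basic residue just past the helix? I will check the native protein, because a poorly seated helix could hold our construct in the endoplasmic reticulum (ER) whatever motif follows it. Adding back all of helix 8 would restore the residue too, and I might credit the wrong feature.

If it is missing, Friday's proposal is the bare truncation, residue alone, motif alone, and residue plus motif. The last matters most, since ER exit may take both. I will also pair the motif with a neutral residue to test spacing, and keep all tags small and N-terminal.

My score will be background-corrected outer segment signal over whole-cell signal, averaged by animal, alongside intact, untargeted and ER-resident references. Roughly half of an untargeted membrane protein can reach the outer segment anyway, so modest rescue would support only ER escape. Resident rhodopsin might help it along, which calls for a repeat in knockout rods with fresh references.

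The evidence is limited to rhodopsin, so S-opsin may differ. For now, our sections leave sufficiency open.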